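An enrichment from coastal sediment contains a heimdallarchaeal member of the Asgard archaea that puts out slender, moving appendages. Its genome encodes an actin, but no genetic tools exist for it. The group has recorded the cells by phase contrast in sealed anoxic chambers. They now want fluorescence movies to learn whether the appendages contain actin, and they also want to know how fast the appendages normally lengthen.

Signal requires uptake and binding, and success in eukaryotes guarantees neither. The best guide is therefore a relative, Lokiarchaeum, which stains with original FastAct but scarcely with FastAct_X or SiR-actin. So begin with SPY650-FastAct at 1:1,000 for three hours or more. That ranking comes from one species, so compare alternatives and keep the lowest concentration that reveals moving appendages.

A bound probe can also disturb actin, and Lokiarchaeum protrusions lose about half their speed. Hence fluorescence supplies location, while normal speed is length gained divided by time in unstained cells.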